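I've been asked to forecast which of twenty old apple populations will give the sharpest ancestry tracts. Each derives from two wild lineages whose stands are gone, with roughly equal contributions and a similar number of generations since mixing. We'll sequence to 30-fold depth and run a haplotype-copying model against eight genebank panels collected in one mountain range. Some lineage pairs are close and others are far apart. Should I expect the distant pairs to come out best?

Most people would fret about miscalled heterozygotes in apple, but 30-fold depth is ample for those.

My own hesitation is that the forecast uses one comparison and the software uses another. I'd be comparing the originals with each other, while it compares samples with surviving substitutes. Two places can be far apart and still be the same distance from every landmark, especially if the landmarks are bunched together.

My landmarks are eight panels from one range. A distant pair of lineages might be equally unrelated to them all, whereas a closer pair might include one with a near relative there. I'd then overrate the first pair, and perhaps blame its blurred tracts on the sequencing.

Among human populations, Fst between inferred sources can be practically useless for predicting expected accuracy, probably because of such donor relationships. Rst, which scores those relationships, does better, though it accounts for only about a tenth of the variation. I suspect that apples will also show little trend with Fst, but I need to test it.

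I'll reconstruct lineages a and b from their most probable segments, estimate Fst (F) to each panel p, and get Rst by averaging [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]) over the eight. Then I'll plot expected accuracy against both statistics. Where a distant pair has low accuracy and low Rst, I'll ask the genebank for donors from other regions.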